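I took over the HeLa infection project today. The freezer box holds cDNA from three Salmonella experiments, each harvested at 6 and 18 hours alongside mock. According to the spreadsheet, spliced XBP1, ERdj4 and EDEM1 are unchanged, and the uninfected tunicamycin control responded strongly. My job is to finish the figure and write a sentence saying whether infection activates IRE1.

Ordinarily I would read flat splicing as inactive IRE1, but that assumes the cut RNA gets rejoined. RTCB does the rejoining, and infection can deplete it. IRE1 can also signal to JNK without its RNase. ERdj4 and EDEM1 depend on spliced XBP1, so my three negatives amount to one. For now I must write "undetermined".

Above all, I need early protein. I will collect lysates with phosphatase inhibitors, plus RNA, at 1, 4, 8 and 24 hours. My measure is (phospho-Ser724/total IRE1 in infected cells) ÷ (the same ratio in time-matched mock), with the band verified by knockdown. I will follow RTCB, phospho/total JNK and splicing alongside it. JNK has other activators, so I need two independent IRE1 siRNAs.

If phosphorylation repeatedly rises beyond replicate scatter, I will call IRE1 active and describe splicing separately. If both stay flat with working controls, I can write "no detectable activation".

Other groups' findings are mixed, so I must test this in our cells. Even if RTCB drops, blaming it would take a rescue experiment.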